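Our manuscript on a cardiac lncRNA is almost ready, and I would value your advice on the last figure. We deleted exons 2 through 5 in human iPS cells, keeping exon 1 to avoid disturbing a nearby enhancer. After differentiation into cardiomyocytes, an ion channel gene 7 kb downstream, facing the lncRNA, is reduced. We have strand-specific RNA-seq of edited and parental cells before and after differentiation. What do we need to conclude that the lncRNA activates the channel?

Your edit kept the promoter and probably removed the polyadenylation signal. Transcription may now carry on into the channel gene from the opposite direction, which could lower it even if the lncRNA normally has no influence there.

Before drafting the figure, compare parental and edited cardiomyocyte coverage, one strand at a time, using unique reads and a scale that exposes faint transcription. Identify the true parental endpoints, then see whether RNA from exon 1 now reaches the channel. Include the other flanking gene, since a hidden antisense transcript may also have lost its end.

Next, test stranded counts between the promoter and first cut, and between the second cut and channel, expressing abundance per kilobase per million mapped reads. Assemble the edited reads and confirm any junction-spanning product by strand-specific RT-PCR. If the promoter is off before differentiation, the extension should be absent then.

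Should you find readthrough, say that this allele lowers channel expression, and test why by knocking in a terminator. Otherwise, given enough depth, you can set readthrough aside, but lost DNA elements or lost transcription could still explain the decrease.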